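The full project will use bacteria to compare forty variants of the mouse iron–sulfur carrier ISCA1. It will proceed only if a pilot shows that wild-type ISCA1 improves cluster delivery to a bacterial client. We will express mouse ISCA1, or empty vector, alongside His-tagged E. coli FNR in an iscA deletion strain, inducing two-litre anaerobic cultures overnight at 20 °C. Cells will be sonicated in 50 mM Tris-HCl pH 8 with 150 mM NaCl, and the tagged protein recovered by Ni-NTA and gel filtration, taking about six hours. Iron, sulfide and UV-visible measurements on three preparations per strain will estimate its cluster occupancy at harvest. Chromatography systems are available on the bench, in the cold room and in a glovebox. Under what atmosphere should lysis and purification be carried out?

The measurement must preserve the occupancy that existed at harvest, so clusters should be neither lost nor gained during purification. FNR is an oxygen sensor. In air, its [4Fe-4S] cluster converts to a [2Fe-2S] form within minutes and then degrades further towards apoprotein. Sonication promotes aeration, and six hours is ample for extensive loss. The cold room would slow the chemistry, but cold buffer also holds more oxygen, and the slowing is far too small to protect the protein for that long.

Treating both strains identically in air would not rescue the comparison. Both could fall towards the same low occupancy, erasing a real benefit of ISCA1 and wrongly stopping the project. Iron and sulfide assays could not recover the starting value, because released material is largely removed on the columns. Reconstitution afterwards would report the protein's capacity to accept a cluster, with no bearing on delivery in the cell.

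Excluding oxygen has a possible opposite cost, since the assembly machinery also survives and might load apo-FNR after lysis. However, lysis greatly dilutes that machinery, the buffer supplies no iron, cysteine or reductant, and the nickel column soon separates FNR from most of it. Appreciable gain is therefore unlikely. Some loss on the resin is possible under any atmosphere, but FNR can retain its cluster through anaerobic affinity purification, and such loss should be small beside that caused by air. Neither concern favours working outside the box.

The remaining exposure comes from oxygen dissolved in liquids or admitted during transfers, which matters because even micromolar amounts can be comparable to the cluster concentration.

Lysis, Ni-NTA and gel filtration should therefore all be carried out in the glovebox, under nitrogen or its usual nitrogen and hydrogen mixture, with oxygen at a typical working level of a few parts per million or less. Confidence in this choice is high. Buffers and columns should be thoroughly deoxygenated beforehand, and samples should stay in gas-tight vessels whenever they are outside the box, from harvest centrifugation through to recording the spectra.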